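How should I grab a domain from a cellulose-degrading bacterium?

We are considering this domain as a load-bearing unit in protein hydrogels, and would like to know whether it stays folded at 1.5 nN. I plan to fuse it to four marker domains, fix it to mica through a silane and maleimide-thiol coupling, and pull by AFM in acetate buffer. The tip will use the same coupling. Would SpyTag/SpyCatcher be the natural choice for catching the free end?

I would start with the strong reversible pair Fgβ/SdrG. Making the pickup covalent can cost you force: on maleimide-thiol anchors, bench experience is that SpyTag/SpyCatcher reaches a lower maximum than Fgβ/SdrG, which passes 2 nN.

That experience comes from GB1 and Cpe0147 C1 polyproteins on glass and silicon nitride in PBS, and the two setups differ in their proteins as well as their pickup. With another domain, mica and acetate, you need to check what you can reach.

Fuse Fgβ to the free end, put SdrG on the tip, and run a pilot in your own buffer. Keep only single tethers with all four marker steps, and see how many get past 1.5 nN. Note the loading rate, which is retraction speed times the slope of force against piezo displacement just before rupture, since pulling faster raises detachment forces.

A tether that breaks early cannot show that your domain survives the target load. Build the Fgβ construct first, and claim stability only up to the forces your tethers actually reach.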